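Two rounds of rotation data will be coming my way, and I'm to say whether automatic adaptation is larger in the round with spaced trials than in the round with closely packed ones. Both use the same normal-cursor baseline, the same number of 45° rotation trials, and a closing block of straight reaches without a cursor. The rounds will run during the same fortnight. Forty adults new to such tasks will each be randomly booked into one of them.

Two rounds of the same rotation make me think of relearning, so I should work out whether anyone relearns. That comparison gets awkward when the same people adapt, wash out with feedback and adapt again. The washout feedback suppresses later adaptation, and anything left from the first exposure can pass for savings.

Here each person is booked into just one round and has never done the task. Nobody brings an old aim or residual adaptation, and nobody goes through washout. The normal-cursor practice is the same in both groups. My measurement also comes from a closing block, with no switching back and forth during learning. This is an ordinary comparison of first-exposure aftereffects between randomised groups.

First, I'll compute hand angle relative to the target at the same point in every reach, signing it so that positive means opposite to the rotation.

Second, I'll subtract each person's baseline direction for each target, as I normally do, so that habitual biases don't count as learning.

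Third, I'll average the first pass through the targets in the closing block. Aftereffects fade over reaches without feedback, so that pass best represents what training left behind. It gives me one number per person.

Fourth, I'll plot those numbers by group, alongside the rotation-trial curves that show overall performance.

Finally, I'll subtract the packed group's mean from the spaced group's mean and use Welch's t-test, with a 95% confidence interval. A positive difference whose interval excludes zero will mean that spacing produced the larger implicit aftereffect. I'll keep the schedule as proposed and report that between-group difference as the answer.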